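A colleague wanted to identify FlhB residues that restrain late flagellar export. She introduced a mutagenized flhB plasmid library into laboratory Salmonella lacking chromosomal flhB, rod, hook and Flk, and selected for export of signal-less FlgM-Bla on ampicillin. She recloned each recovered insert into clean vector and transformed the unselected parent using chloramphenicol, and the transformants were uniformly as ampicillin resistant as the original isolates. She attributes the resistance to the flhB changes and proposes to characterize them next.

Her attribution is sound, and she should go ahead. This kind of selection becomes misleading when the common flhB class is masked and the survivors carry rare, unmapped chromosomal mutations. Many can then be secY (prl) mutants exporting the reporter through Sec, while others have partial defects in the FliP, FliQ and FliR pore.

Here, resistance traveled with each recloned insert into cells that had never been selected on ampicillin. Any secY, pore or reporter mutation in the original colony was left behind. Uniform resistance among the fresh transformants also excludes a rare new mutation as the explanation. There is no reason to sequence those other genes or to map the original hosts.

The usual characterization is enough. She should sequence each insert, separate the changes where there are several, and compare ampicillin minimum inhibitory concentrations against wild-type flhB in the same vector. An immunoblot will show whether the variants are stable and cleaved, and deleting fliK will show which of them still need its signal to switch.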